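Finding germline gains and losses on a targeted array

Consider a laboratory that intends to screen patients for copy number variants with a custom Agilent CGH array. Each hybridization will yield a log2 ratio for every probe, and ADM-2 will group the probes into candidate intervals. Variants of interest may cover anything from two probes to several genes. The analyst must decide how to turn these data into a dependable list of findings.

Call permissively, then judge the calls by their amplitude. It is tempting to clean up the output by raising the threshold from 6 to 8, and doing so does remove many false calls. It also removes about half the true ones, mainly those of two to five probes. The score behaves roughly as follows:

score ∝ |mean log2 ratio| × √(probe count) / noise

A weak artifact can therefore pass on length while a short, real variant fails. The exact loss is less certain than its direction. The estimate applies to one design and patient group, treats unvalidated database matches as true, and may depend on sample and locus quality. Independently confirmed variants are nevertheless lost too.

1. Assess the arrays. One workable rule is to aim for a derivative log ratio spread no higher than 0.2, and to rerun with fresh or repurified DNA at 0.3 or above.

2. Call at threshold 6. Disable Fuzzy Zero, which also discards true calls.

3. Retain intervals having at least two probes and an absolute mean log2 ratio above 0.3.

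4. Require at least one third of the probes, or two in a three-probe interval, to lie above +0.5 for a gain or below −0.8 for a loss. Filtering keeps roughly nine true calls in ten and eliminates about half the false ones. The shallower shifts of mosaic or tumour samples may fail it.

5. Inspect all profiles, including rejected intervals and regions without calls, since the software misses some real variants. With a second trained reader, grade candidates as likely, possible or unlikely.

6. Test every reportable candidate by an independent method such as qPCR. Some false calls look convincing through all the earlier steps, so issue a finding only once it is confirmed.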